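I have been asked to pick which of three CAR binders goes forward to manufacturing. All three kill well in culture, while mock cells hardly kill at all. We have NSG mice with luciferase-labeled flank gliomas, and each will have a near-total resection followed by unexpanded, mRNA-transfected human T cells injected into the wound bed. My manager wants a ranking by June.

Most people would rank by one-month cures. But here mock cells alone can clear roughly 80–100% of tumors, so I would mostly be ranking noise. I'll image after surgery and on days 2, 4, 6 and 8, then rank binders by change in log bioluminescence against same-donor mock cells. That should catch CAR activity before background regression starts. I'll also consider five days of expansion to lower that background. The evidence is slim, and the window comes from two doses of expanded cells, so I'll pilot our donor first.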